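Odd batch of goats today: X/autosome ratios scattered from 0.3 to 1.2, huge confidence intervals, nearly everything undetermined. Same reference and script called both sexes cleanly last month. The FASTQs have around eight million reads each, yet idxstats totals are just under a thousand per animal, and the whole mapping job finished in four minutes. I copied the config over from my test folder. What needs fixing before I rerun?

Your test config is almost certainly still limiting the input. Just under a thousand reads for every animal looks like a cap of 1,000 reads or 500 pairs, with a few lost to filtering. That leaves only a few dozen on the X, which explains the scattered ratios and huge intervals, as well as the four-minute run.

Diff the config against last month's working copy and look for a subsample, maximum reads or test mode setting. It may be tucked into a tool's extra arguments, such as fastp's --reads_to_process or Bowtie2's -u, or feed a seqtk sample or head step. The safest fix is to start from last month's config and change only the sample sheet and output location.

If there is no cap, check whether the input paths still point to small test FASTQs, and then whether the workflow reused test BAMs because they already existed. The logs will show which files were opened and how many reads reached the aligner. If it really received all eight million, look for a crash or a leftover region filter, though the short runtime and uniform totals make those less likely. Counting reads after each step for one animal will show where they disappear.

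Rerun into fresh output and working directories, so that the truncated intermediates can't be picked up again. Try one animal first, ideally alongside a known buck and doe from last month. The idxstats totals should be in the millions, with tight ratios near 0.5 for males and 1.0 for females. If so, launch the rest with the reference and calling thresholds unchanged. Eight million reads is ample for sexing, so there is no reason to resequence.

Discard all of today's calls, including the few that looked decisive. It's also worth making the script stop with an error below about 100,000 mapped reads, so that a stray test setting is obvious next time.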